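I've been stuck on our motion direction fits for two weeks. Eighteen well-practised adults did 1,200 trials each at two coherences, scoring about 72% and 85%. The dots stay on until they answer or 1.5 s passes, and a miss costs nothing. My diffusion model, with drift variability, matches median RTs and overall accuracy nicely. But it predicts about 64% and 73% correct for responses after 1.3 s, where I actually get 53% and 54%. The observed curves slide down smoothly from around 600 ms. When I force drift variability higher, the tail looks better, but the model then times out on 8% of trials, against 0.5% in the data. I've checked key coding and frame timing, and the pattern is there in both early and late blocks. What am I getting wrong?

My best bet is that your model has fixed bounds, while your participants lower theirs as the deadline approaches. Even when misses are free, a guess beats no answer. The last responses then rest on almost no net evidence, which would explain the smooth decline to near chance at both coherences and the rare timeouts. Extra drift variability lowers late accuracy by adding trials with weak or wrong-signed drift, and the weak ones time out.

Bounds don't collapse in every task, so test this against your current model. Fit a linear collapse first, then a Weibull collapse if needed (PyDDM supports custom bounds). Share the bounds across coherences if these were interleaved, and let drift variability refit, expecting it to shrink. Use the full correct and error RT distributions, counting misses as the probability of no response by 1.5 s. Fit individuals, since pooling slower, less accurate people with faster ones can exaggerate the decline. Check each model's predicted timeouts and late accuracy alongside BIC, because rare late trials carry little weight in the likelihood.

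The next candidate is a timed guess just before the deadline, which you can model as a timer racing the diffusion. Plot each person's RT histogram and accuracy by RT. A late bump and abrupt accuracy drop favour the timer, while a gradual slide favours collapse.

Collapse and drift variability trade off, so check parameter recovery on simulated data. If they won't separate, retest a few people after practice with a 3 s deadline. Deadline-driven urgency predicts that the decline will shift later.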